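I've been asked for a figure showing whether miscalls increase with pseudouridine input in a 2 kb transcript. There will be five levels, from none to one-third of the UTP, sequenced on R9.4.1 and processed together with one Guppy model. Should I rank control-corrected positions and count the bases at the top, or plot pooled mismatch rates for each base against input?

Software differences could fake a trend, but one model will call every sample. What gives me pause is adding up errors from a sensor that reads neighbours jointly, since the least stable class may inherit errors from the others. On this platform, even biotinylated C shows up mainly at U, probably by that route. If I had to name an unknown base, I would need the ranking.

For that trap to operate, though, I must be inferring identity from the totals. This is a dose series of one known modification, and pooled mismatches do rise with pseudouridine dose. Counting bases at the top of a ranking would tell me what we had added, without showing how much the errors grew.

I'll take the pooled route, calculating mismatches / (matches + mismatches) for each reference base at each level and plotting the four curves against pseudouridine input.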